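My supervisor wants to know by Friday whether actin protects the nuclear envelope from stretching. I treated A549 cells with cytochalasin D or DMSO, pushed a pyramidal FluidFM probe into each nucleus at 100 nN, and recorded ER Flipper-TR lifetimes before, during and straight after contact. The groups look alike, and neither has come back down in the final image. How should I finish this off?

Reporting "no actin effect, slow recovery" could be wrong twice. Pyramids spread the load and can mask drug effects, and withdrawing them apparently adds stress, pushing envelope and ER lifetimes higher still.

Subtract each cell's last in-contact lifetime from its first after retraction. Slow recovery cannot make that positive. Check any increase against untouched cells and cells kept indented equally long.

Then repeat both treatments with sharpened cylinders of similar stiffness, which act locally and avoid the rise. Start with a pilot, since this behaviour is established in only one line.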